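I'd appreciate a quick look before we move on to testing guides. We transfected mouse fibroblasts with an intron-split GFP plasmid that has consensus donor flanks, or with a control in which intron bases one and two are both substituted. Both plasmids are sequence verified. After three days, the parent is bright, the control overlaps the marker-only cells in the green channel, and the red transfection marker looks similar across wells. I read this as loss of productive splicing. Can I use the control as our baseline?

A hasty baseline would count real reporter output as background if the supposed dead donor still worked. That happens when just one donor base is changed between consensus flanks in a highly expressed plasmid, which can leave much of the population fluorescent. Your control changes both bases, so it already has the two hits needed. Darkness is the expected result, and the comparable marker signal argues against failed transfection. Go ahead and use it.

1. Gate on live, single, marker-positive cells.

2. Place the GFP threshold just above the control's distribution, and keep that threshold for every sample in the run.

3. Include the parent, the control and a marker-only well each time, with matched DNA amounts and harvest times.

4. Report percent positive together with fluorescence intensity, since the percentage can level off in bright samples.

You do not need further mutations. Flow shows that the control makes no detectable fluorescent protein, which is all a baseline requires. If you later want to say whether the intron is retained or another junction is used, examine the RNA by RT-PCR.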